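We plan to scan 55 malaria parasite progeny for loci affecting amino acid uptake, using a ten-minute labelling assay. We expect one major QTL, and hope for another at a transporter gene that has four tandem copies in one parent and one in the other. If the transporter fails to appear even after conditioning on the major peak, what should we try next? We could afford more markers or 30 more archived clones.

Either purchase would still have you inferring the length of an array from the DNA beside it. Repeat number can shift within one cross while that DNA stays as it was, and every offspring that drops back to one copy makes the two marker groups more alike.

Your transporter could therefore influence uptake and still give no peak. Extra markers would only confirm ancestry, and if losses halved the dosage contrast, you would need about 220 clones to recover the power you expected from 55.

Spend the money on quantitative PCR of the transporter in every phenotyped clone, setting aside DNA on the day of labelling. Regress uptake on measured copies separately for each allele at the major QTL. If a slope emerges, confirm it in the responsive background with otherwise identical clones that differ in copy number. Include a single-copy clone, and recheck the counts during the experiment.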